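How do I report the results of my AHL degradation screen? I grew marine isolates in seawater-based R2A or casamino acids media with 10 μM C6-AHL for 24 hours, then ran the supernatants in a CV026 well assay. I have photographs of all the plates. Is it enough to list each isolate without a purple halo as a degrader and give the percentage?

That percentage could credit your bacteria with something the medium did. Those seawater media can leave CV026 colorless even when uninoculated, making inactive isolates look positive. Repeat the screen with growth and incubation separated. Once cultures are turbid, collect the cells by centrifugation and swap all the medium for an equal volume of phosphate-buffered saline containing 10 μM C6-AHL. Shake at 30°C overnight, up to 24 hours, and assay the supernatants. Report halo loss only if AHL incubated in the buffer alone still gives obvious purple, and call the hits candidates until depletion is confirmed chemically.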